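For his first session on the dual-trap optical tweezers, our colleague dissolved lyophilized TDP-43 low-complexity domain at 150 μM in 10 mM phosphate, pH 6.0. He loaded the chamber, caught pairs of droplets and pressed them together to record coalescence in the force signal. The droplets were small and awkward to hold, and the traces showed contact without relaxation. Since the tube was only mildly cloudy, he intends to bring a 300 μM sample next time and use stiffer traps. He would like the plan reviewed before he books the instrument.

The next booking should start at about 40 μM. Under these conditions, that is the best first guess for droplets a few micrometers wide that fuse. At around 100 μM and above, expect growth to stall at small sizes. Traps supply the encounter, but stalled droplets can stay pressed together for minutes without merging.

More protein seems sensible because the equilibrium volume fraction of droplets equals (total concentration − saturation concentration)/(dense-phase concentration − saturation concentration). Neither coalescence nor cloudiness follows from that quantity. Scattering depends on the size of droplets as well as their number, so his mildly cloudy tube could be far beyond saturation, and a stronger one could look clearer still.

He should prepare as follows.

1. Bracket the target with 10, 20, 40 and 80 μM on an ordinary microscope, since the useful range is narrow.
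2. Verify that every sample ends up at pH 6.0. Residual acid in the powder can overwhelm such a weak buffer.
3. Test pairs at a fixed time after dissolution, and choose the concentration from droplet diameter and mergers per attempted contact.
4. Dilute any stalled preparation with an equal volume of the same phosphate buffer and give it several minutes. Droplets may grow and the tube may become cloudier. If pairs still only stick, go lower.
5. If a protein and RNA mixture would answer his question, try 20 ng/μL yeast RNA with 100 μM protein. Fusion can return within minutes at much the same turbidity.
6. Follow thioflavin T in a parallel aliquot and finish trapping during the lag phase. Low fluorescence together with a response to dilution argues against writing the particles off as aggregates.

These concentrations are provisional, as they derive from few droplets of one tagged construct. Overly strong contacts between helices are a suggested cause of the arrest, but this is unproven. He should locate the window again whenever his construct, preparation, salt or pH differs.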